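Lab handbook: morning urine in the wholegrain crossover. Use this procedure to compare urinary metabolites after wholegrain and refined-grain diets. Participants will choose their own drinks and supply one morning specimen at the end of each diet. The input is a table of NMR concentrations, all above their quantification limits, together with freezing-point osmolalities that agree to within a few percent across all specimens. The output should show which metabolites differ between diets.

A urinary concentration reflects both how much of a compound the kidneys release and how much water accompanies it. Dividing by osmolality adjusts for the water, but creates spurious differences if a reading ignores dilution and the compared samples differ in osmolality. These specimens have practically the same measured osmolality, so even a completely flat reading would be scaled almost equally on both diets.

1. Match each concentration to its specimen's osmolality, participant and diet, because the analysis depends on correct pairing.
2. Review the routine blanks and quality controls, so that ordinary run faults are caught.
3. Divide each concentration by its osmolality. This puts the results in the customary units while leaving the diet contrasts essentially unchanged.
4. Compare log values within participants, since each person serves as their own control.
5. Control the false discovery rate across the panel, because many metabolites are being tested.

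Keep the full panel, and report the normalized diet differences with their confidence intervals in the usual way.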